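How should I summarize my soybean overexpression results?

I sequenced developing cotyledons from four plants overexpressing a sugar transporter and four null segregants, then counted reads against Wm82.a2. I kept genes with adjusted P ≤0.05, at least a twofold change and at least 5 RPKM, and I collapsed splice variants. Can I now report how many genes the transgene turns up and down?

Dozens of Wm82.a2 "genes" are really ribosomal DNA segments. If one genotype's libraries carry more leftover rRNA, these can clear all your filters together, making up perhaps a quarter to a third of one direction. That estimate has little evidence behind it, so check your own list. Search your transcripts against nuclear and organellar rRNAs, starting at roughly 90% identity across 100 bases. Give your up and down totals both with and without the matches, and rerun normalization and testing without them before crediting anything to the transgene.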